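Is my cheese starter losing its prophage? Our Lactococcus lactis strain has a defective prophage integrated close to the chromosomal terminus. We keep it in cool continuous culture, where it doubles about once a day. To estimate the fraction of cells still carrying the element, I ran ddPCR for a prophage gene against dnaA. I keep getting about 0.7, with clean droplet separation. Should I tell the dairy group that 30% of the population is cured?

Best answer: Not yet, because a population with no loss could give that number. The dnaA gene lies by the origin and is copied first, while your prophage is copied last. Their expected ratio is about 2^(−C/τ), where C is replication time and τ is doubling time. If replication takes half a doubling, you get 0.7. Daily doubling does not rule this out, since replication can slow down too.

Pick a single-copy host gene within about 10 kb of your prophage target, outside the element, and duplex the two. Calculate λ = −ln(negative droplets/total droplets) per channel and use λ_prophage/λ_neighbor. Set the baseline with replicate cultures of a verified carrier grown the same way.

Also measure neighbor/dnaA in that control and your existing extracts. There is too little evidence to predict the bias under your conditions, and this measures it. If neighbor/dnaA is about 0.7 and prophage/neighbor matches the baseline, position explains the shortfall. If prophage/neighbor is reproducibly low, test for loss by PCR across the empty attachment site.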